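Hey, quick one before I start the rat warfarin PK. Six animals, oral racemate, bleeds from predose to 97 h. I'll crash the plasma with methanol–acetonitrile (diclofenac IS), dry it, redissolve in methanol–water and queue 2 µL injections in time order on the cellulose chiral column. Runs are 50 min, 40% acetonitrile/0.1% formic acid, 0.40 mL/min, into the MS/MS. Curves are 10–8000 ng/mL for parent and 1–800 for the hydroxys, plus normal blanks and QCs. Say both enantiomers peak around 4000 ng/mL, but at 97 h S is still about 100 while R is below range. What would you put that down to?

The cellulose column separates R and S, so each injection gives you both enantiomers from the same animal and extract. With equal doses and similar peaks, a gap in the tails mainly reflects different elimination rates.

Carryover could inflate a low reading, but getting 100 ng/mL would take about 2.5% from a 4000 ng/mL sample injected just beforehand. That's a lot, and in time order your 97 h samples follow other dilute ones. Injector residue from a peak sample or racemic standard would also bring R along with S, and would show in your blanks, so it doesn't fit.

I'd put it down to stereoselective elimination, with S disappearing more slowly, which is the expected direction in rats and the reverse of humans. Falling from 4000 to 100 is a little over five half-lives in about 90 h, giving roughly 17 h for S. R needs more than eight and a half to get below 10, so roughly 10 h or less. Go ahead, and fit R's slope from its quantifiable points.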